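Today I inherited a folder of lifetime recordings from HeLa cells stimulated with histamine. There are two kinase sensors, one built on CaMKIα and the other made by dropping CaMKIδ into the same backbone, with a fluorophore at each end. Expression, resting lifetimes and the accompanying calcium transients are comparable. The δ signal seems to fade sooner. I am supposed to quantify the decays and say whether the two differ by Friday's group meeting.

Could the borrowed tag layout be shortening one response by breaking up a complex? That would concern me with CaMKII, whose sustained activity relies on phosphorylation between neighbours in a holoenzyme. But these are CaMKI isoforms, which work as monomers. They have no holoenzyme for the tags to disrupt, so sizing them is unnecessary.

I will fit each cell's recovery to A·exp(−t/τ) + C, check the residuals, and compare the decay time τ across independent transfections. On Friday I will present the difference with its confidence interval.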